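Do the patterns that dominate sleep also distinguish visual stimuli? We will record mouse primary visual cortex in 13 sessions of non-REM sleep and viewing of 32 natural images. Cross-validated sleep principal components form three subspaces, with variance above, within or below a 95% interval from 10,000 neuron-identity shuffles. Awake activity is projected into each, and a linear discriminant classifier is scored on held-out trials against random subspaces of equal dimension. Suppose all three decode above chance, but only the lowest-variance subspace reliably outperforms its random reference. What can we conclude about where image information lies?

Decoding above chance shows that a subspace contains some image information. Beating random subspaces of equal dimension shows that it contains more than an arbitrary slice of population activity of that size.

The variance spectrum is continuous, so could the chosen cutoffs have created the difference? They would have to favour image-coding directions or give one subspace an unfair size advantage. However, they are set from sleep data alone, without reference to the images, and each subspace is compared with its own size-matched reference on held-out trials. Moving a boundary would reassign some borderline components and alter the exact scores, but it would not generate a reliable advantage if information were spread evenly across directions.

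The patterns that dominate sleep therefore do distinguish images, though not reliably better than random directions do. Image information is present in all three subspaces and is preferentially concentrated in the lowest-variance one, the combinations of activity that V1 expresses least during non-REM sleep.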